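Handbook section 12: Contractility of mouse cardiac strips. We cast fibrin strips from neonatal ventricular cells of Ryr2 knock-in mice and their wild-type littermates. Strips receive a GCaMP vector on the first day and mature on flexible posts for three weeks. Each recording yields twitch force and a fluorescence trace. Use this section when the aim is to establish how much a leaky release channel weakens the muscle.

Most people would first match sensor brightness and compare genotypes directly. However, weeks of Ca²⁺ buffering by GCaMP may protect leaky cells while burdening healthy ones, shrinking the deficit even at identical expression.

1. Divide each genotype's cells among no virus, empty vector and GCaMP, with equal viral doses. This separates the sensor from its delivery.
2. Hold age, pacing and bath Ca²⁺ constant, because each affects force. Repeat with independent isolations.
3. Calculate R, mean mutant force over mean wild-type force, for each group. **Quote 1 − R from the virus-free strips**, because they show the untreated disease.
4. Divide the GCaMP group's R by the empty-vector group's R. A result above one suggests masking. Take its interval from the genotype-by-vector interaction on log force, allowing for isolation.
5. Examine raw forces to learn which genotype moved.
6. Check transients with brief Fura-2 loading of sensor-free cells, since GCaMP traces may describe partly rescued muscle.

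The evidence for masking is narrow, and Ryr2 strips may show none or the reverse. Retain all groups until your interval excludes meaningful distortion.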